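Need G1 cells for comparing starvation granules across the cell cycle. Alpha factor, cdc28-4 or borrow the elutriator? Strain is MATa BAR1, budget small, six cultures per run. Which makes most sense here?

Use alpha factor, which is affordable even with BAR1 if you keep volumes small. A cdc28-4 arrest needs a long hold at 37°C, which can itself suppress glucose starvation granules and look like a G1 effect. Elutriating six cultures is slow.

Wash 5 ml cultures into fresh YPD at OD600 0.2 to remove secreted Bar1. Add 5 µg/ml, repeat after an hour, and look for over 90% unbudded cells at 90 to 120 minutes. That takes about 0.3 mg per run. Wash twice to release, then starve aliquots immediately for G1 and every 15 minutes for later stages, checking budding each time.

Pheromone signalling could affect granules, so also starve an untreated culture and classify cells by bud size. If you only need imaging, that alone may answer your question. Borrow the elutriator if the two methods disagree.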